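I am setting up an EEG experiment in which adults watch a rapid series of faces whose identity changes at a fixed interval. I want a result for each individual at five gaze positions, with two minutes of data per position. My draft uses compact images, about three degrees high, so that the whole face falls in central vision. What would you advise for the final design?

These data arise because a brain that distinguishes the faces responds at the identity-change frequency, producing spectral peaks that must rise above neighboring noise. Tiny faces shrink those peaks, possibly because fine detail is hard to extract in one glance. With your draft, expect complete five-position detection in only about one person in seven, with no assurance that gaze stops mattering.

Raise the height to around 6.7°, where detection flattens out. Should you need a single position, fixate just beneath the nasion. Support for that choice is limited, so retest weak responders elsewhere.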